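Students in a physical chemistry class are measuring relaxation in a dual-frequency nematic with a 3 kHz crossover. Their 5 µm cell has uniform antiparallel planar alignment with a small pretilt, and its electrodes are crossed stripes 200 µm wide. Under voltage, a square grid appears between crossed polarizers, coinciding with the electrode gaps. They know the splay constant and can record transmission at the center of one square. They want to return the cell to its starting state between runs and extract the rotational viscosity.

Drive directly at low frequency, switch off, and wait for complete relaxation. That is all the reset this cell needs. A preliminary sweep through crossover is useful when patterned anchoring sustains metastable disclinations, which can survive bulk reorientation and grow back. Here the anchoring is uniform, and the grid simply marks where the field is weak. Each square has one smooth resting state.

The analysis follows from the torques within a square. For a small tilt θ away from rest, neglecting flow, viscous and elastic torques balance at zero field:

γ₁ ∂θ/∂t = K₁ ∂²θ/∂z².

Here γ₁ is the rotational viscosity and K₁ is the splay constant. Strong anchoring fixes θ at both plates, a distance d apart, so the slowest mode is θ = θ₀ sin(πz/d) exp(−t/τ), with τ = γ₁d²/(π²K₁). Every mode decays, so waiting removes the memory of the drive.

When the pretilt is negligible, the loss of optical phase, δ, is proportional to tilt squared. It therefore decays as exp(−2t/τ), which gives the procedure.

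1. Hold the temperature steady, use monochromatic light, and set the alignment axis at 45° to the crossed polarizers.
2. Record the resting intensity at the center of a square.
3. Apply 500 Hz slightly above the switching threshold, and let the signal settle.
4. Set the voltage to zero and record the recovery.
5. Convert intensity to phase Γ using I = I₀ sin²(Γ/2), where I₀ is the maximum transmission, keeping track of any fringes. Subtract Γ from its resting value to obtain δ.
6. Fit the straight portion of ln δ against time. Its slope is −2/τ, and γ₁ = π²K₁τ/d².
7. Wait at least five times τ, confirm that the resting intensity has returned, and repeat.

Pretilt and flow make the result approximate. Repeating at a somewhat lower voltage shows how sensitive it is to the starting tilt.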